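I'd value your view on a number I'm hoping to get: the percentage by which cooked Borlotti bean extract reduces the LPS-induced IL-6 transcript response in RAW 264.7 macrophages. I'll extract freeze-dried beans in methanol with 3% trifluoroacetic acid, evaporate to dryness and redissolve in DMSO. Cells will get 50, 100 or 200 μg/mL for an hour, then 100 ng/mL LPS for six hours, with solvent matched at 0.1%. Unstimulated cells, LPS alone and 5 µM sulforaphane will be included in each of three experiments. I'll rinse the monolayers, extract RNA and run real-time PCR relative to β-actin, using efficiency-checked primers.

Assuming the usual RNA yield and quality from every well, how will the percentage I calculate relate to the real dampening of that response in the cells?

Real-time PCR against β-actin measures IL-6 message relative to a housekeeping message in the cells still attached at harvest, so differences in cell number largely cancel. My first thought is whether 200 μg/mL of extract could injure the macrophages and pass for an anti-inflammatory effect. But substantial killing would mean cells lost in the rinse, and less or degraded RNA. You have normal yield and quality in every well, so that is an unlikely explanation, and losing a few cells would barely move the ratio.

The trifluoroacetic acid mostly leaves on evaporation, and the medium will readily buffer what remains at these doses. DMSO is matched, the primer efficiencies are checked, and sulforaphane will show that the assay can detect suppression.

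So your percentage should be a fair estimate of the real dampening of the six-hour IL-6 transcript response, within the scatter of three experiments. Calculate it for each experiment from linear relative expression, as 100 × (LPS alone − extract with LPS) / (LPS alone − unstimulated), and report the mean and spread at each dose.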